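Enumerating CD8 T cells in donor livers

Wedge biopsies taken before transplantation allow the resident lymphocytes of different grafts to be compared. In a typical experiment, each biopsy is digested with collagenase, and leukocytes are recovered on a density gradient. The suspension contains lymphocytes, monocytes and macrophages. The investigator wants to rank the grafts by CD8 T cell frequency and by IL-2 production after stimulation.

Assign CD14 its own channel. Some hepatic CD8 T cells bear this protein, probably transferred from myeloid cells, and they produce cytokines strongly. A conventional CD14 dump therefore lowers both measurements unevenly and can reorder the grafts. After Fc blocking, gate live, single CD45-positive lymphocytes, then CD3 and CD8. Only afterwards divide them by CD14, using a fluorescence-minus-one control, and report the total alongside both subsets. The positive share ranges from a few percent to nearly half. Because estimates conflict between laboratories, determine it in each fresh digest.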